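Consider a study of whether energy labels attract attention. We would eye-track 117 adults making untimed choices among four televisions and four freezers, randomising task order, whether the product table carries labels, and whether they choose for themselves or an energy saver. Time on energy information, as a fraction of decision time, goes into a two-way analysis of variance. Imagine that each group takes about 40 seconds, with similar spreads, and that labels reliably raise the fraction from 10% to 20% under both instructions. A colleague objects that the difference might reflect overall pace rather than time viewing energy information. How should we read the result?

Let's ask what a viewing fraction relies on. It is easiest to interpret in fixed-length trials, where everyone shares a denominator. Our choices are untimed, so the colleague's mechanism is possible in principle: people could look at energy information for just as long but finish everything else sooner.

How much sooner would they need to finish? Ten percent of 40 seconds is 4 seconds. For those same 4 seconds to become 20%, decisions would have to shrink to 20 seconds. Instead, every group takes about 40. A mean of ratios needn't equal a ratio of means, but with similar averages and spreads in decision time, we have no reason to expect a discrepancy approaching twofold. So our data have the comparable denominators that the measure needs.

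We should read this as labels roughly doubling time spent viewing energy information, from about 4 to about 8 seconds, whether people choose for themselves or for an energy saver. Overall pace doesn't explain it, as people are reallocating time within a decision of the same length. Reporting the raw viewing and decision times beside the fractions will make that clear to the colleague.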